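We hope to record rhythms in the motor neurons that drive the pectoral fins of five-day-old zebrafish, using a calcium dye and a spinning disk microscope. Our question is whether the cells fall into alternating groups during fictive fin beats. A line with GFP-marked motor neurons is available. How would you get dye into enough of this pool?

Try skin removal before committing to a tricky nerve dissection. It suffices in the midbody, though the fin region needs its own check. Anesthetize a few GFP larvae, skin over the fin muscles, bathe in 50 µg/mL Rhod-2 AM for an hour, and rinse fully with Ringer's. Count overlap in confocal stacks through the pool. Midbody loading reaches about 85% of GFP cells, with roughly 5% of dyed cells GFP-negative. If yours is comparable, leave the fin muscles whole and try recording with Calcium Green-1 AM in unmarked siblings.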